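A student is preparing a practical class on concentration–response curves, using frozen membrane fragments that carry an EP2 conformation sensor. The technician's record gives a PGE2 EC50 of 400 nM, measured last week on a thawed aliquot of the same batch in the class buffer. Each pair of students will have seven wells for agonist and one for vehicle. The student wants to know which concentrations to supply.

Question 1. Where should the series be centred?

Centre it on 400 nM, using seven half-log steps from about 13 nM to 13 µM, and confirm saturation.

Question 2. When would a recorded EC50 mislead?

Intact-cell values can mislead because prostanoid receptors often lose affinity on fragmentation, raising the EC50 roughly 10- to 30-fold. Laboratories disagree about this, so check such transfers by measuring both preparations.

Question 3. Is that allowance needed here?

No. The reference came from these same fragments, so it already includes any loss.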